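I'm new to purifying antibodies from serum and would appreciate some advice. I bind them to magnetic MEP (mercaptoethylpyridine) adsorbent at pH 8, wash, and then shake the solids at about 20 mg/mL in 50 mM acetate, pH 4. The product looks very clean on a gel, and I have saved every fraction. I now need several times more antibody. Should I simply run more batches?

First find out how much is still on the adsorbent. Measure antibody specifically in your saved fractions, subtract the unbound and wash amounts from the feed, and divide the eluted amount by that difference. With so much solid in weak buffer, a clean product can represent less than 20% of what was captured.

If your figure is low, raise the acetate tenfold, which is more likely to help than a lower pH. Combine sodium acetate and acetic acid at final concentrations of 0.08 M and 0.42 M, trim to pH 4, and keep the solids well suspended for ten minutes. Stay near 20 mg/mL, as thicker suspensions give up less. One pass may return about three quarters of the captured antibody, and another will recover much of the remainder.

The price is purity, with perhaps a quarter of the protein being contaminants. Outcomes differ from lab to lab, so try portions between 0.05 and 1 M, watch the albumin band, and go only as high as your yield requires. At 1 M, the product may precipitate after freezing and thawing.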